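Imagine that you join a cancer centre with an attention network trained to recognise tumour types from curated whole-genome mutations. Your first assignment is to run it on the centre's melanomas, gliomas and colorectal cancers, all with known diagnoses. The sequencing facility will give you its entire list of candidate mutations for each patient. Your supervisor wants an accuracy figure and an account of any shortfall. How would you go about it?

A hasty report would give the accuracy on those entire lists and blame any shortfall on a little noise everywhere. The figure would understate what the network can do, and the explanation could miss one artefact responsible for most of the loss.

Here is the example to remember. A sequencing pipeline can falsely report thymine changing to guanine within guanine repeats. Take away just those false calls, leave in every other call that failed its filters, and about four-fifths of the lost accuracy returns. We know that for one attention network and one whole-genome pipeline. It does not tell us how commonly a single class dominates, so you must look at your own centre.

First, lock the model and choose your labelled patients. Second, score their entire lists, and then score only the calls that pass all filters. The difference is your gap. Third, count substitutions in each context and see which class is most overrepresented compared with training. Fourth, and this is the step people skip, go back to the entire lists, remove only the failed calls of that class, and score again. Divide the improvement by the gap.

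If you have recovered most of it, tell the facility that those calls must always be excluded. If you have not, move on to other classes. When no single removal helps, broad filtering is your remedy. And if the fully filtered score is itself poor, look at artefacts that got through, at mutation burden, and at how your patients differ from the training cohort.

Why would one class hurt so much? One untested idea is that it keeps pushing predictions in the same direction, but it could simply be the most numerous error. Your three scores cannot tell those apart.

Finally, the other filters can still be worth about five percentage points. So give your supervisor the fully filtered accuracy, and make all real predictions that way.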